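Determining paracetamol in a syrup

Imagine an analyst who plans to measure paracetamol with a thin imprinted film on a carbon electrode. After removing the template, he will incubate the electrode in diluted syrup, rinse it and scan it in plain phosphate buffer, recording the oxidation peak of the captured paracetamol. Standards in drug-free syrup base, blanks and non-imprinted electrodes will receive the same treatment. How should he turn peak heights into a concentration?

The usual approach is to calibrate the chosen peak directly against standards, and its weakness appears when that peak belongs to a separate redox probe. Such a measurement depends on bound analyte obstructing the probe. A thin film can cease to hinder some probes after extraction, leaving their currents almost indifferent to rebinding.

Here, however, the scan takes place in plain buffer, and the current comes from the captured paracetamol itself. Nothing has to obstruct a second substance, so there is no probe to select, and ordinary calibration is appropriate.

The analyst should hold incubation time, rinsing and scan settings constant. He measures each oxidation peak above its baseline, subtracts the blank and fits the linear range to i = a + bc, where i is the corrected current and c is concentration. The non-imprinted electrodes already in his plan show how much uptake occurs without imprinting. For a sample within that range, he calculates c = (i − a)/b and multiplies by the dilution factor to obtain the paracetamol content of the syrup.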